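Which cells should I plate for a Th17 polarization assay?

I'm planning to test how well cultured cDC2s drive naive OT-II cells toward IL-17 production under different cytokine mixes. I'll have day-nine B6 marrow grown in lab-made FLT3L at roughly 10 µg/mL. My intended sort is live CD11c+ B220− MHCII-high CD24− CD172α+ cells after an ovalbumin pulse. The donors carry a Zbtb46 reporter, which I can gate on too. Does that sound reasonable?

You need two more antibodies, against CD115 and CX3CR1. Cells carrying both can make up around half of that gate, and your reporter won't remove them, as they're DC precursors that already express Zbtb46. They collect more ovalbumin than cDC2s but activate naive T cells poorly, so your wells could contain far fewer cDC2s than you counted.

The double-negative fraction primes CD4 cells well and gives you a better-defined population, although it hasn't been shown to outperform the unsplit gate. Draw the boundaries using fluorescence-minus-one controls, sort CD115− CX3CR1− cells, and plate the same number with each cytokine mix.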